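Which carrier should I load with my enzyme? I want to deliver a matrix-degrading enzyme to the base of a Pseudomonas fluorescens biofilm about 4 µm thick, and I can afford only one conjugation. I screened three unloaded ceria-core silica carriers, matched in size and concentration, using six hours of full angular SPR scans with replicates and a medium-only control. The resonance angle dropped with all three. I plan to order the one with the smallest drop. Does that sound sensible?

Reanalyse before ordering. Biofilm loosening can depress the angle for roughly eight hours whether or not carriers get in, so the smallest drop cannot identify the best one. Particles approaching the gold scatter or absorb light, making the dip shallower. Fit the minimum reflectivity R of each unrescaled scan, calculate ΔR = R(t) − R(injection), and subtract the control. Choose the carrier with the largest, fastest sustained rise beyond replicate variation. This readout has had limited testing, and restructuring also raises R, so confirm depth by confocal imaging before committing your enzyme.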